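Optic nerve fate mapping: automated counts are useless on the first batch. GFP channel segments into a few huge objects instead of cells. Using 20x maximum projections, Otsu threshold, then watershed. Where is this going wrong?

Most likely, you're segmenting a signal that has no gaps between cells. In optic nerve, GFP-labeled processes and sheaths overlap, especially with a membrane reporter, and maximum projection merges them further. Otsu then selects the whole mesh, which watershed can't sensibly divide. I'd segment nuclei instead and score each for GFP.

- Go back to the original stacks and work in 3D or on single planes spaced to avoid double counting.
- Segment DAPI, or preferably Olig2 or Sox10 if you're following the oligodendrocyte lineage. StarDist or Cellpose usually handles the nerve's tight rows of nuclei better than watershed.
- Measure GFP within each nucleus for a soluble reporter, or in a ring about 1 µm wide for a membrane reporter. Subtract local background and require signal around most of the ring, so passing processes don't count.

Before rebuilding anything, overlay your Otsu mask on one image and scroll through the raw planes. Distinct cell bodies joined by processes confirm the explanation above. Otherwise, check these possibilities:

- If the mask follows the nerve's outline, Otsu is separating tissue from empty slide. Calculate the threshold inside a nerve ROI, excluding the meninges, after rolling-ball subtraction with a radius equivalent to about 20 µm.
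- If bright patches hit the maximum pixel value, they're saturated and need reimaging at lower gain or exposure.
- If you can't pick out cells by eye in single planes, the software won't either. Try confocal stacks at 40x with 1 µm steps, and check a Cre-negative section for background staining.

Validate against blind manual counts in about ten fields spanning your groups, aiming for agreement within roughly 10% with no bias by group. Then fix the settings for the whole batch.

If GFP still can't be assigned reliably to nuclei, count systematically sampled fields with Fiji's Cell Counter, which is manageable in so small a tissue. For future cohorts, a nuclear reporter such as Sun1-sfGFP makes automation much easier.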